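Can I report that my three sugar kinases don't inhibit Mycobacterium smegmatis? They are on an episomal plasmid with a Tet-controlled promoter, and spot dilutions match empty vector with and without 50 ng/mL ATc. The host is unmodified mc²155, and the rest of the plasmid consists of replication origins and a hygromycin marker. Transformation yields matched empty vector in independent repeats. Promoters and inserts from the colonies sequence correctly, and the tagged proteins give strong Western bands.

Yes, you can report them as non-inhibitory at the expression achieved.

A negative ATc result deserves suspicion when the cells make TetR. The inducer may relieve repression only partly, leaving too little protein to affect growth. In that situation, you would transform the constructs into a repressor-free strain and look for a drop in colony yield of about a hundredfold or more against empty vector.

Your host is unmodified, though, and your plasmid carries no tetR. There is no Tet repressor to hold the promoter back, so it has been active since the DNA entered the cells. That also explains why adding ATc changes nothing. An inhibitory kinase would have shown up as missing transformants or poor growth relative to empty vector, and you saw neither. Your sequencing and blots already address broken constructs and absent protein.

Go ahead with the ordinary comparison to empty vector. Show the spots and transformation yields, and describe expression as constitutive in your methods. You need no additional strain or higher dose.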